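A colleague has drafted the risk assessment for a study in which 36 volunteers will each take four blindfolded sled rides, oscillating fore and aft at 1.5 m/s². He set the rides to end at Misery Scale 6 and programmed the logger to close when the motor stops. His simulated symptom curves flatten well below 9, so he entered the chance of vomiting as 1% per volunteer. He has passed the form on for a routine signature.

The form needs revising, chiefly because it treats mild nausea as leaving time to intervene. Under this kind of motion, a person can appear stable, reach 6, and be retching or vomiting half a minute later. Over four rides, a sensible expectation is about a quarter of volunteers, or nine of the 36. That figure is weakly established, but 1% is probably too low by severalfold at least.

He has two options. He can keep 6, tell volunteers that vomiting is expected in some people, and provide receptacles and cleaning time. Or he can stop ahead of nausea, as soon as a rating reaches 5, or 4 if he will sacrifice more data. Those earlier limits have not been validated. Either way, riders should speak up the moment symptoms change.

The simulations offer no reassurance, because standard accumulation models always flatten. His logger would also preserve the mistake by closing just before the events occur. He should pilot with logging through recovery, tally cases by volunteer and by ride, and reduce the limit if needed.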